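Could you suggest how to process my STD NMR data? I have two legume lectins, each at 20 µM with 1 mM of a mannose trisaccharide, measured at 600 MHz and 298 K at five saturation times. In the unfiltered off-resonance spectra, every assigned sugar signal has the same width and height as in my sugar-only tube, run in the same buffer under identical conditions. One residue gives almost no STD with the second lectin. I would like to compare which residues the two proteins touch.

Go ahead with ordinary percentage maps for both lectins. Those maps become misleading when exchange between free and bound states broadens contact protons so much that their STD cannot be measured. Your sugar keeps its widths and heights with both proteins, so no signals have been lost that way.

1. At each saturation time, calculate STD = (I_off − I_on)/I_off for every resolved proton, using the off-resonance and on-resonance intensities.
2. Fit each series to STD(t) = STD_max × (1 − exp(−k_sat × t)). The initial slope is STD_max × k_sat. Using slopes reduces the bias from differences in longitudinal relaxation.
3. For each lectin, set the largest slope to 100% and express the others relative to it.
4. Compare the two patterns residue by residue, remembering that they describe relative proximity and do not rank affinity.

The quiet residue can be taken at face value. It stays sharp and receives little saturation, so report little contact with the second lectin, or "no contact detected" if its STD is within the noise.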